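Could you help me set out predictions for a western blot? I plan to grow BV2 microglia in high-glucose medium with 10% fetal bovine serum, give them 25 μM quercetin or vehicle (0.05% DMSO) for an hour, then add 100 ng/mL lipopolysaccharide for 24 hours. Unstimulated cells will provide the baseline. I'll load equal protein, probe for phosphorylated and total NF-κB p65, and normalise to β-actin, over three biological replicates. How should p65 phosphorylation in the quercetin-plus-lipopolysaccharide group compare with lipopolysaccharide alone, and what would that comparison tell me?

Lipopolysaccharide signals through TLR4 and IKK to phosphorylate p65, and quercetin dampens this pathway. Cell death could mimic inhibition, but BV2 cells in serum generally tolerate these doses for a day. Modest cell loss would also have little effect, since you load equal protein and can compare phosphorylated with total p65.

I would therefore expect lipopolysaccharide to raise phosphorylation above baseline, and quercetin to bring it partway back, with total p65 and β-actin roughly unchanged. Phosphorylation usually peaks within the first hour, so the differences at 24 hours may be moderate. A consistently lower ratio across your three replicates would indicate that quercetin reduces sustained NF-κB activation, supporting an anti-inflammatory effect.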